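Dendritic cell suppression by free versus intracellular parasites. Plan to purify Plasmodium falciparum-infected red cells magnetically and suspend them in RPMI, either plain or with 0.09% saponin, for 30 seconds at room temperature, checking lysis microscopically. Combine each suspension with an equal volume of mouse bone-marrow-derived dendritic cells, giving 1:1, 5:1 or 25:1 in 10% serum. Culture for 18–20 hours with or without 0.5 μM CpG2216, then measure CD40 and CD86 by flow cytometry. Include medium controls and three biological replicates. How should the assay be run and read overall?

Let's follow a dendritic cell into the well. It meets an equal volume of parasite suspension, and in the free-parasite arm that suspension still contains 0.09% saponin, because we have no wash step. The red cells were meant to get 30 seconds, but our dendritic cell gets 0.045% for 18–20 hours at 37°C. Saponin binds membrane cholesterol, so within minutes the cell is likely to leak ions and metabolites, long before it can respond to CpG by making CD40 and CD86.

Could serum rescue it? Serum lipids and red cell membranes will bind some saponin, but we have 450 μg/mL, within the range used to permeabilise cells deliberately. We would need to neutralise most of that, which is unlikely in 10% serum. We should expect extensive injury or death, and our medium controls won't expose the cause because they contain no saponin.

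The parasites are also waiting in detergent while we check the microscope, so their exposure runs well beyond 30 seconds. Even with prompt washing, freed parasites deteriorate in culture, so we are largely testing exposed parasite material.

As written, we would probably see few viable dendritic cells and low CD40 and CD86 in the saponin arm at every ratio, which could pass for strong suppression. We should dilute immediately after lysis, pellet the parasites, wash two or three times, and recount in fresh medium, washing the intact infected cells in parallel. We then add controls of intact uninfected red cells, identically lysed and washed uninfected cells, and final wash supernatant, each with and without CpG. We read the markers on live, single CD11c-positive cells and report viable cell counts. We can call it parasite suppression if the CpG response falls with parasite dose while viability holds and those controls respond normally.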